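A hasty reader, seeing more green cells at each higher dose of trans-Ned 19, would conclude that this inhibitor induces a fluorescent reporter. Yet the compound itself shines into the cytometer's green channel, and can carry reporter-negative cells over the threshold.

Likewise, lingering ultraviolet absorbance suggests that some S-nitrosoglutathione has survived treatment with selenite and a thiol. It may all be gone, replaced by products absorbing at that wavelength. In each case, the treatment supplies some of the signal used to judge it.

**Worked case**

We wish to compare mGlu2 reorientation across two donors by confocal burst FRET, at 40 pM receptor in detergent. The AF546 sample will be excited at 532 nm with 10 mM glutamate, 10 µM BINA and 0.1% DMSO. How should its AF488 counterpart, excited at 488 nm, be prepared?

Again the treatment sits in the light path, where even slight emission from an abundant compound can rival the target's. BINA stands where the inhibitor stood. Although acceptable at 532 nm, it raises background at 488 nm, probably by fluorescing, to an extent not yet quantified. Copying the dose risks hidden bursts and a false disagreement between donors.

Adjusting thresholds, as a cytometrist would, cannot retrieve bursts lost in noise. Prepare the AF488 sample with 1 µM BINA, from a tenfold weaker stock to hold DMSO constant. With 10 mM glutamate, expect discernible bursts and complete reorientation. Confirm saturation by testing both doses with AF546, subtract ligand-matched background in each channel, and compare state populations, reporting the dose used with each donor.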